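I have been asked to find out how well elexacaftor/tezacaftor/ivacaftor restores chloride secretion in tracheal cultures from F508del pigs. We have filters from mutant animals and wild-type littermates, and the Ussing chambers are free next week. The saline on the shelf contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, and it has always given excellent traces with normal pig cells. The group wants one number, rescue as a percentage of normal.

That saline has no phosphate, which I need to fix first. Corrector-rescued F508del passes less current without it, while wild-type CFTR is essentially unaffected. My numerator could shrink while my denominator stays put, so those excellent normal traces are no reassurance. With lumacaftor, more than half the signal can disappear, and triple therapy is affected too.

I will put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths and cut KCl to allow for the 4.9 mM potassium they bring. Calcium gets its own stock. After mixing, I will set pH 7.4 at 37°C and look for precipitate.

The enhancement needs apical sodium, so my chloride gradient will use sodium gluconate, with amiloride to silence sodium channels.

Treated, vehicle and littermate filters all get identical solutions. Triple therapy produces current before forskolin, so I will take I as the current blocked by CFTRinh-172 after stimulation. The group's number is 100 × I(treated)/I(wild-type), with the vehicle value beside it.

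Do pig cells behave this way? I cannot assume so. The evidence is thin, comes from rat thyroid and human airway cells, and leaves the mechanism and best concentration open. I will run sister filters with and without phosphate at equal potassium, chloride and pH. If the effect carries over, I(with)/I(without) will exceed one for treated mutants and sit near one for littermates.

For an early look, I can add pH-matched phosphate apically to a filter in the old saline, watch for a rise within a couple of minutes, and wait about ten. I must finish with CFTRinh-172, because phosphate transport can carry its own current.

Any values from the shelf saline will be labeled phosphate-free and probably low. If we need them, I will remeasure, since a multiplier borrowed from other cells and drugs would be a guess.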